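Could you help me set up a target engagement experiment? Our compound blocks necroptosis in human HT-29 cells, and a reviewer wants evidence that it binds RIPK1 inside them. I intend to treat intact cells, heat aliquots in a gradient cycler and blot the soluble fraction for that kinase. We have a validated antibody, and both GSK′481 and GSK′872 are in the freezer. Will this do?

Yes, a cellular thermal shift assay suits this question. It runs into trouble when the target is RIPK3, because GSK′872 leaves the endogenous protein's curve unchanged and binding has to be decided with recombinant protein. Your reviewer is asking about RIPK1, which GSK′481 does stabilize in human cells, so go ahead.

Treat cells for one hour with 20 µM compound, with matched vehicle and GSK′481 samples in parallel. Heat aliquots for three minutes at temperatures spanning 44–52 °C. Lyse them, spin out the aggregates and blot the supernatants for RIPK1. Normalize each series to its unheated sample, plot the soluble fraction against temperature and compare the midpoints. Adjust the range if it misses the vehicle transition, and repeat with independent cultures.

Check that GSK′481 has moved the curve upward in temperature before reading your own compound. A reproducible shift in the same direction supports cellular RIPK1 engagement. If the reference fails, troubleshoot the run before accepting any negative. The GSK′872 can stay in the freezer.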